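A tube of microsporidian spores kept at −80 °C may still infect the worm used as a laboratory control. It may nevertheless fail in a marginal host that fresh spores can infect, probably because storage has weakened it. That host is then wrongly scored as resistant.

Freezing can also mislead by adding something. In fluorescence measurements on single molecules of the protein EF-Tu, thawed samples sometimes contain a spurious population that is counted with the compact form. The cause is unknown. Each experiment credits biology with a result of storage.

**Worked case**

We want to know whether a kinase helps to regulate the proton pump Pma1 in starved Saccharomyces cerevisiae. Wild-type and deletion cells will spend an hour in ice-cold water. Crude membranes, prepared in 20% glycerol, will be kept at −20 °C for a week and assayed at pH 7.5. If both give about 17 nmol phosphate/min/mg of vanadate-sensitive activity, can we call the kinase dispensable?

An already faint activity is being measured after storage. Because components differ in how well they bear freezing, such a measurement drifts toward the most durable ones. The starved pump resembles the marginal infection, easily pushed below detection. Other ATPases, like the spurious EF-Tu population, get counted as the real thing, although freezing does not create them. Equal readings could therefore conceal a real difference.

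Starvation lowers Pma1 activity by about 80%, and frozen storage by about half, even in glycerol. After both, a reading of 17 can consist entirely of oligomycin-sensitive background, so it says nothing about the kinase.

Since starvation is the subject, keep it, and assay on the day of preparation. Include fresh, unstarved membranes as a positive control. Compare strains by the activity sensitive to 400 µM vanadate minus that sensitive to 40 µM oligomycin, and report values within replicate scatter as undetectable.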